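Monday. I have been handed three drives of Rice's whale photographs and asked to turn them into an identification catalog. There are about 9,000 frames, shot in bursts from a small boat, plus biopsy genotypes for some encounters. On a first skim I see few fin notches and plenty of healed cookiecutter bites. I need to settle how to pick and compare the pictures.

My first instinct is to keep only close broadsides with the whole fin showing. But that rule protects fin outlines from foreshortening, and I will mostly be matching dents. A dent can be plainer from ahead or behind, probably because of shading. If I drop those views, I risk giving one whale two numbers.

So the main decision is to keep anything with readable fin or body detail, even if it is far off, slanted or finless. Clear shots of unmarked whales stay too. With so few animals, I can afford that.

I'll split the frames into surfacings, then individuals, and pick the best of each body region per side and angle. An angled shot doesn't count as a repeat of a broadside.

Each pick needs two grades. For the body, I'll give focus 1, 4 or 9 (excellent, moderate, poor) and contrast 1, 3 or 9 (ideal, reasonable, poor). Their sum is excellent at 2–4, good at 5–7, fair at 10 and poor from 12. For the fin, I'll add to that 1, 2 or 9 for a perpendicular, slight or oblique angle, and 1 or 8 for a complete or obstructed fin. That total is excellent at 4–6, good at 7–9, fair at 10–11 and poor from 12. A perfect oblique shot gets 1 + 1 + 9 + 1 = 12, so I must never cull scar pictures by that number.

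My searchable table will hold view, mark type, body location and scar count. A second examiner must agree to each match, with at least one conspicuous feature, and multiple body marks where the fin is ordinary.

The case for angled views is only qualitative, so I'll follow known scars through several surfacings to see where I lose them, and match one batch with and without the obliques. I'll check identities against the biopsies and use whales with notched fins to see whether scars persist. Any later abundance estimate gets its own subset, chosen on uniform quality criteria unrelated to how marked the animal is.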